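A forest score of 40 on a merged land cover map can mean partial forest, or source maps that disagree. Disagreement spreads the score across classes, so a species living in badly mapped country can seem to favour habitat edges. Field data or finer images are needed to tell.

The general point is that when two things produce one signal, a group rich in either gets credited with the other.

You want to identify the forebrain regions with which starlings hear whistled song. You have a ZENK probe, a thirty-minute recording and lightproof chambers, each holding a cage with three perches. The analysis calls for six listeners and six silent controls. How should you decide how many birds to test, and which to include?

A stimulus can change behaviour that feeds the same readout, inflating its apparent direct effect.

| Role | Habitat model | Brain map |
|---|---|---|
| Signal | Mixed scores | Raised ZENK |
| Intended source | Mixed habitat | Hearing |
| Other source | Map disagreement | Movement |
| False claim | Prefers edges | Region is auditory |
| Independent check | Field survey | Video |

Among zebra finches, half or more may hop during playback even in darkness, inducing ZENK around the song nuclei. Suspect an oversized auditory map in starlings too, but measure their own rate.

Use an infrared pilot to estimate the fraction p remaining awake, silent and still, then test about 6/p. Score hops, steps and wing movements blind, including the hour before the session. Before viewing sections, derive a cutoff from resting controls. Admit only awake, nonsinging birds below it to either group, and analyse movers separately.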